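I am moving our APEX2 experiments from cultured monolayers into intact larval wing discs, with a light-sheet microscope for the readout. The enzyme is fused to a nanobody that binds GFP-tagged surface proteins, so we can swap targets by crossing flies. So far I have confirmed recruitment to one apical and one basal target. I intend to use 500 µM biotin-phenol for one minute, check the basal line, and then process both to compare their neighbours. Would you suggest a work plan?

Start with the apical line. At that dose, peroxidase labelling can be strongest on basement membrane several micrometres from the enzyme. A basal target would look correct regardless, and controls without enzyme or substrate would stay blank.

1. Incubate discs for 30 minutes in 500, 50, 40, 20 or 10 µM substrate. Give each batch 1 mM peroxide for one minute, then quench.
2. Stain for enzyme and biotin, acquire volumes spanning the entire disc, and measure the separation between their peaks.
3. For each cell, divide background-subtracted biotin intensity at the target by background-subtracted intensity at the matrix.
4. Adopt a dose with a high ratio, overlapping peaks and dependable signal. If dilution fails, try a 15-second reaction instead.
5. Work out the dose afresh for each further compartment or preparation, including discs left attached to carcasses.

The evidence comes from limited HRP imaging in ovaries. APEX2 should behave similarly because it generates the same radicals, but your dilution series is the check on that expectation. Complete it before comparing neighbours.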